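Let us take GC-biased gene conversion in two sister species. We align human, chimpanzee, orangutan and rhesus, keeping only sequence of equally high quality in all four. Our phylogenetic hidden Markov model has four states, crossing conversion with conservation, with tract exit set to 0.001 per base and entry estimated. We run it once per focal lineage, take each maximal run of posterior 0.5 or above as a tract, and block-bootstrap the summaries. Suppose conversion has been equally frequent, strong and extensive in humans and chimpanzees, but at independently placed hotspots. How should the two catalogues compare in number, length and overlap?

Detection depends on clusters of weak-to-strong substitutions along the focal branch. Human and chimpanzee branches are nearly equal in length, share the same outgroups and are assessed over the same quality-filtered sequence. Equal conversion should therefore leave about equally detectable evidence.

One concern is that a posterior hovering near 0.5 could split single tracts into fragments. However, an exit probability of 0.001 per base smooths the posterior over hundreds of bases, and leaving and re-entering a tract is costly. Some marginal tracts will split, but distorting the comparison would require substantially more splitting in one species, and nothing here supplies that asymmetry.

Another is that the fixed exit rate, which implies a prior mean length of 1 kb, could impose similar lengths. With substitutions so sparse, it will influence the boundaries considerably. This limits what the lengths say about real conversion tracts, but it cannot overturn the prediction when the underlying distributions are equal.

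The catalogues should thus contain similar numbers of tracts, with similar length distributions, roughly on the kilobase scale, and similar total coverage. Both will favour strong episodes and miss many weak ones. Overlap should be low, with most tracts private to one species. Under uniform independent placement, the fraction of human tract bases shared would approximate the small fraction of the analysed genome covered by chimpanzee tracts. Shared regional variation in detectability, or in recombination near telomeres, could raise overlap above that baseline without implying shared hotspots.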